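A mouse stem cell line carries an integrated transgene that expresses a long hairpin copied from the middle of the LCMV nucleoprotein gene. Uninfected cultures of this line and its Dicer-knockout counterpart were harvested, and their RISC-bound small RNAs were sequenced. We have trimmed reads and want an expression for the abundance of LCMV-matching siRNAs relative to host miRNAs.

Start from the sources of the reads. Dicer cuts double-stranded RNA into pieces of about 22 nt, so the LCMV-matching count at 21–23 nt is N = D + T + B. Here D represents Dicer products, T represents viral 5′-end fragments, and B represents background decay.

During infection, T matters. These fragments probably come from viral mRNA ends, carry a non-templated G, survive RISC purification, and spill from a 20-nt peak into the window. They must then be identified by soft-clipped alignment and tallied separately.

These cultures, however, are uninfected, and the hairpin contains only internal sequence. Nothing produces viral termini, so T = 0 and N = D + B. Ordinary size selection applies.

Both N and the host miRNA count M scale with sequencing depth, which cancels on division:

Abundance = 1,000,000 × N ÷ M.

Map to the mouse genome plus the hairpin, and count each 21–23-nt stem read once, whichever arm it matches. A peak near 22 nt that disappears in the knockout supports treating B as small and reporting the result as siRNA abundance.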